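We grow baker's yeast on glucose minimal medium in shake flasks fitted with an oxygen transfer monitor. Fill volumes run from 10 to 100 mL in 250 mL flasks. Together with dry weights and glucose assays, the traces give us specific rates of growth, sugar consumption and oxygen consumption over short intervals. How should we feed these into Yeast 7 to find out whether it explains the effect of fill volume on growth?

The fullest flasks transfer oxygen poorly, so their cells consume much glucose per unit of oxygen. Under those conditions, a loop through r_1117, a mitochondrial aspartate transport reaction lacking known support, inflates Yeast 7's growth despite correct uptake constraints.

Set its bounds to (0, 0) for every flask. Then enter each interval's uptakes as negative fluxes, glucose on r_1714 and oxygen on r_1992, and maximize growth.

Should only the fuller flasks remain overpredicted, leave ATP maintenance alone for now. Minimize summed absolute flux at optimal growth, and investigate cycles running far faster than glucose uptake.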